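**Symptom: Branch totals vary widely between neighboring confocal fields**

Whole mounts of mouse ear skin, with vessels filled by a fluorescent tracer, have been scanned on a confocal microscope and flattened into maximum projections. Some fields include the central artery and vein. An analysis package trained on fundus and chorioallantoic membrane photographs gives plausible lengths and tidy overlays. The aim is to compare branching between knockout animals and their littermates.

The standard response is to rerun the analysis and average more fields. However, matching reruns show only that the software is deterministic, and averaging preserves bias. The package may be reading a broad vessel as a web, adding short links that multiply junctions, possibly around tenfold, with little extra length. The evidence is sparse and comes from skinfold chambers, so verify it in your projections.

1. Settle which vessel sizes count. In both genotypes, crop the broadest vessels and a fine-vessel area.
2. Have one observer mark forks on the raw crops.
3. Enlarge the overlay along the central vein and artery first. Rings, double tracks and crossbars inside one lumen are spurious.
4. Log these separately from repeated fork markers, traced debris and overlooked branches.
5. Compute automated/manual per crop. Plot manual minus automated against their average, separately for branches and length. A downward slope rules out subtracting a fixed amount.

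If spurious junctions are plentiful or differ by genotype, move to manual counting, retraining or validated length.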